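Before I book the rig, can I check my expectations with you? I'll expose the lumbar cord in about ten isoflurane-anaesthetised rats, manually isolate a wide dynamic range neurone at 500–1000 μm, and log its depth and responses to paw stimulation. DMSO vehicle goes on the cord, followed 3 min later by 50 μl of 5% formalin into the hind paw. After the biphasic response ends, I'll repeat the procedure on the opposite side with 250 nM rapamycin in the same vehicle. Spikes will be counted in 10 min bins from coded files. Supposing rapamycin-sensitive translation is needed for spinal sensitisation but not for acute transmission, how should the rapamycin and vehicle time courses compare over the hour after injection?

Let's draw firing against time for vehicle. We get a burst in the first 10 minutes, driven by direct activation of nociceptors, then a lull, then a prolonged second phase from roughly 15–20 minutes onwards. That second phase combines continuing afferent input with spinal amplification, and your hypothesis makes only the amplification sensitive to rapamycin.

Before we add the drug curve, could hand-picking give us deeper or more excitable neurones in one group? It could, but to mimic our prediction, the bias would have to cut late firing substantially while sparing both the early burst and the responses to paw stimulation. A general difference in excitability should shift all three. We're sampling the same cell class and depth range in the same animals, and logging baselines, so a large hidden imbalance is unlikely.

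We also have rapamycin always coming second, after an earlier formalin injection and longer anaesthesia. However, the new neurone is driven mainly by its own uninjured paw, and contralateral effects should be modest beside the response to 5% formalin. Any crossed sensitisation would tend to shrink the apparent drug effect, while a deteriorating preparation should also weaken baseline responses and the first phase. Order would matter chiefly for a marginal difference, which we could check with vehicle on both sides. Giving vehicle first also keeps lingering rapamycin out of our control.

So, on your supposition, we draw the curves nearly together for 0–10 minutes and through the lull. They separate from about 20 minutes, with vehicle climbing into a sustained second phase and rapamycin staying lower, most clearly at roughly 30–60 minutes. We expect a preserved first phase and fewer total spikes over 10–60 minutes, with some late firing remaining because the paw is still sending input.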